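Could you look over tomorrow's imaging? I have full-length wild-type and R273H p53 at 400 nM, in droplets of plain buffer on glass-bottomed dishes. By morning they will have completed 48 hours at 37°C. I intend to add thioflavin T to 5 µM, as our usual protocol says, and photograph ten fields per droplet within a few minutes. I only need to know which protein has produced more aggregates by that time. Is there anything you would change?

Your usual 5 µM is a sensible choice. ThT becomes a concern when it is present while dilute p53 assembles, because 10 µM can then inhibit aggregation. For live recordings, you would use the least dye that shows the particles, starting around 1 µM. Your aggregates will have spent all 48 hours in plain buffer, so the dye cannot have influenced their growth. You have no need to lower it or run an interference series.

Add the same small volume of filtered stock gently to each droplet, and allow the same staining interval. Image in the original dishes, since these aggregates stick to tips and tubes. Keep illumination and exposure identical for both proteins, and include a buffer droplet with dye as a blank.

For each field, average around 50 exposures of 50 ms, apply a bandpass filter and count spots using one threshold throughout. Average the ten fields within each droplet, then compare wild type with R273H using independent droplets as your replicates.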